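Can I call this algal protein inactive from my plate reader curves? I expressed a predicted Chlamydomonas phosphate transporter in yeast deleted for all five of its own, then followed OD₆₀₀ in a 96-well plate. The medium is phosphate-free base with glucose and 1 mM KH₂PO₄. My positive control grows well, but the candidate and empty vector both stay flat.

Rerun it in matched wells with and without 1 mM glycerol-3-phosphate (G3P). Your medium makes the candidate supply all the cell's phosphorus, so weak uptake may give a flat curve. G3P supports basal growth, letting a small contribution show. Pregrow with 1 mM G3P, wash, and starve of phosphorus for four hours. Follow three biological replicates for about 28 hours, including wells with G3P alone. An advantage over the empty vector that requires phosphate suggests weak transport. Few proteins have been tested this way, so confirm with radiolabeled phosphate uptake.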